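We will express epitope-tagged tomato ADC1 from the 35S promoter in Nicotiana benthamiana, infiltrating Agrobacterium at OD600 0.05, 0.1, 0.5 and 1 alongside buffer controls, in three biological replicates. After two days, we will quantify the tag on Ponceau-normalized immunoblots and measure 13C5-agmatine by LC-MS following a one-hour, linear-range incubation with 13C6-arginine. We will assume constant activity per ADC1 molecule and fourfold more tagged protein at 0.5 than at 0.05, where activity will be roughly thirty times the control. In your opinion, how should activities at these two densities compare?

Let's begin with what the mass spectrometer counts. Decarboxylation removes one labelled carbon from 13C6-arginine, giving 13C5-agmatine, so agmatine already in the leaf does not contribute. However, any arginine decarboxylase in the sample can make that product, while the blot sees only tagged ADC1.

We can call the control activity one unit. At OD600 0.05 we have about 30 units, of which one is background and 29 come from ADC1. Four times as much protein, with constant activity per molecule, gives 116 units plus the background, or about 117. The incubation is in the linear range, so substrate depletion should not compress the difference.

Now, more Agrobacterium could stress the leaf and induce its own ADC, and buffer controls would not capture that. What would we see if the introduced enzyme contributed nothing? We would probably see activity at the control level or a few times above it, well short of thirtyfold at such a light inoculum. Suppose, generously, that native activity rose fivefold at 0.5 and not at all at 0.05. We would get 121 units against 30, still about fourfold. To push the ratio even to five, native activity would have to rise more than thirtyfold at the higher density, which is unlikely after two days with a disarmed strain. Any contribution from the bacteria themselves should likewise be small beside a strongly overexpressed enzyme.

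We might also wonder whether expression levels off as bacterial density rises. It often does, but our fourfold figure already refers to accumulated protein, so the tenfold difference in inoculum does not enter the calculation.

We should therefore expect about four times as much activity at OD600 0.5 as at 0.05, tracking the immunoblot. That is roughly 120 times the control, with a ratio of about 3.9 before background subtraction and four after it.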